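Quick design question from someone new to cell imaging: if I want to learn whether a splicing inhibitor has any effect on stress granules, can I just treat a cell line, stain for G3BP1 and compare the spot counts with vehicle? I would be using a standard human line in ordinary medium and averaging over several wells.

That comparison can't detect a block, as unstressed cells barely have granules. Test both treatments with and without arsenite (0.25 mM, last 30 minutes), then look for fewer or smaller granules under stress. In U2OS cells, isoginkgetin or a day of pladienolide B almost wipes them out, probably by limiting cytoplasmic mRNA, although isoginkgetin may work another way. Spots can fool you too: madrasin induces noncanonical G3BP1 puncta. Call drug-induced spots stress granules only after jointly assessing eIF3b, eIF4B, RPS6 and separate cycloheximide and ISRIB treatments against canonical controls.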